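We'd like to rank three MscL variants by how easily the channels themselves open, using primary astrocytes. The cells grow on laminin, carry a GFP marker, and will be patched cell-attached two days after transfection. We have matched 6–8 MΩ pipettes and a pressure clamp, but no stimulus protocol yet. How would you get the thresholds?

You want a property of a molecule, but will be pulling on it through a cell. When force passes through a framework that gives way with use, initial measurements can be dominated by the framework and conceal differences within it.

The astrocyte cytoskeleton could thus inflate your sensitive variants' thresholds and produce a false tie. It is the probable reason why, in neurons, early suction often gives partial MscL responses with similar thresholds, while a mutation's effect emerges in later, full responses. For astrocytes this is only a suspicion, so test it.

Pilot about ten ramps per patch, to roughly 150 mmHg if seals allow, with recovery between them. Include GFP-only cells. Blind to variant and pressure, distinguish bursts of small events from larger, smoother currents that end abruptly on release, and plot thresholds by cycle. If the second type replaces the first, fix a cycle count that yields several, and rank on those alone. Finally, excise some patches, whose thresholds should match the full responses.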